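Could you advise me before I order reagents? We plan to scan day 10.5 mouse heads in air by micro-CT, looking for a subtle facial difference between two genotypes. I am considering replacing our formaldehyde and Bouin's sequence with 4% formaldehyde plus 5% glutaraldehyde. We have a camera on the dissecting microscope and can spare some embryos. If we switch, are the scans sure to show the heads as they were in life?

No, but the switch is worth making. Your present sequence can reduce linear size by roughly a quarter and deform the head. With just 1% glutaraldehyde in the formaldehyde, heads can hold their size yet come out of the scanner misshapen. The 5% mixture distorts less than either, although it costs just under a tenth of linear size and slight distortion can remain.

Make it up in phosphate-buffered saline and fix both genotypes overnight at 4°C. Follow with 1 hour in iothalamate meglumine at room temperature.

Because outcomes vary among laboratories, follow six to ten embryos through the procedure, including both genotypes. Photograph each one submerged next to a scale while fresh, after each solution and after scanning. Reposition a few and shoot them again to learn your error. Then compare each head with its own fresh image, once for size and once for shape.

Proceed if the shape change is well below the facial difference you are seeking. If it comes close, try gentler handling and a supported mount, and repeat the check.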